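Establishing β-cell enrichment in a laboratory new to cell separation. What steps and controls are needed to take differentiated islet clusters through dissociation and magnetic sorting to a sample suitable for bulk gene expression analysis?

Start with CD49a positive selection, and practise on a spare batch of 5 to 10 million cells.

Wash clusters in calcium-free PBS and digest in Accutase or TrypLE at 37 °C for 10 to 20 minutes, pipetting gently. Wash, treat with DNase I (100 µg/ml, five minutes) in medium containing magnesium and calcium, and count. Aim for single cells above 85% viability.

In cold PBS with 0.5% BSA and 2 mM EDTA, label with titrated CD49a-PE for 20 minutes, wash, and add anti-PE beads for 15 minutes. Wash again and filter through 30 to 40 µm mesh immediately before loading a rinsed LS column, since clumps ruin purity. Wash three times with 3 ml, then elute off the magnet. Promptly lyse at least 100,000 cells, extract with DNase treatment, and aim for a RIN of 8 or above.

Stain input, flow-through and eluate for C-peptide, NKX6.1, glucagon and somatostatin. Around 70 to 80% β cells is good. Initially include a no-antibody sort to measure nonspecific retention and intact-cluster RNA to reveal handling stress. Use three independent differentiations with matched processing times, plus no-RT controls for qPCR.

For better purity, add a second column or deplete α cells with CD26. Even after depletion, δ cells can follow β cells into the eluate. They don't always, so count somatostatin-only cells in each preparation, since shifts in their share can mimic differential expression. Use fluorescence sorting if expression must be attributed strictly to β cells.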